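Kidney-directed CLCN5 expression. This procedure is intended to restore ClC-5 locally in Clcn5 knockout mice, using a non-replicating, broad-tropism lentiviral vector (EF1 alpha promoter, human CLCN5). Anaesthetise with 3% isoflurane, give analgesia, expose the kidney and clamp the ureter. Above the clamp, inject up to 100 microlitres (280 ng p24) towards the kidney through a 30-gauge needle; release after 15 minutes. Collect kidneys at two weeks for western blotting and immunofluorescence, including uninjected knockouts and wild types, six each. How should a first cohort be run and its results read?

Run the cohort as planned, and read ClC-5 in injected kidneys, absent from uninjected knockouts, as successful renal expression. Match the groups for age and sex, inject slowly, and keep volume and clamp time constant. At two weeks, divide each kidney between blotting and sections, using an antibody that recognises both human and mouse ClC-5. Look for a band at roughly 80–90 kDa, normalise it to a loading control, and score the fraction of proximal tubules with subapical staining like that of wild types. Patchy expression is likely.

Some vector may enter the blood, but this would not change the reading. The kidney receives concentrated vector for 15 minutes, whereas any escaping fraction is diluted into roughly 2 mL of blood, is rapidly cleared and cannot replicate. ClC-5 is also a membrane protein that stays in the cells making it, so scattered transduction in liver or spleen could not account for tubular staining. Positive tubules therefore show where the protein has been restored.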